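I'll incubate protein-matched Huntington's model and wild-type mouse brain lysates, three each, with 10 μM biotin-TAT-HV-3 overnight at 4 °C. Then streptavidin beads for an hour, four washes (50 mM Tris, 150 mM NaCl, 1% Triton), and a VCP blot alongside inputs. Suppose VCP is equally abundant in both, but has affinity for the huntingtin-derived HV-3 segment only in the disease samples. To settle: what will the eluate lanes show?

Peptide pull-downs work best with a soluble target that stays bound through washing and has little affinity for the tag or support. VCP fits well. It is abundant and largely soluble, and as a hexamer it can engage several immobilised peptides, which helps it survive four Triton washes.

Your bait is less inert than the usual one, because cationic TAT can collect nucleic acids and acidic proteins, and brain lysate also contains biotinylated carboxylases that bind streptavidin. Those enzymes won't register with a VCP antibody, though. Direct sticking of VCP to TAT or beads should be similar in both genotypes, and would have to rival specific capture to hide the difference. With 150 mM salt and 1% Triton, faint background is likelier.

The method also assumes enough streptavidin. Your 10 μM peptide is 5 nmol per 0.5 mL, so check bead capacity, since excess bait would weaken recovery in every tube.

Expect a clear VCP band at about 97 kDa in the three disease eluates, little or none in the wild-type eluates, and equal input bands. A biotin-TAT or scrambled-peptide lane would let you demonstrate that capture depends on the HV-3 sequence.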